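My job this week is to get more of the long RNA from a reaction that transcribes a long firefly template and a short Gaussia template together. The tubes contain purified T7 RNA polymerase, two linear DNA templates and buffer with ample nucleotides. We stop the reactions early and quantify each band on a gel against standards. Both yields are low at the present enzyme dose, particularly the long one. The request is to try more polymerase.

The ordinary move is to titrate polymerase alone, which can backfire if a required partner then runs short. I would worry about that in an influenza minigenome assay, where templates need nucleoprotein and extra polymerase alone can reduce output while improving the normalised ratio. Here, though, T7 polymerase transcribes naked DNA without any coating protein, so there is no such partner to scale. I will run a simple enzyme series with everything else fixed, measure the long band against the standards, and take the lowest dose that gives enough RNA.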